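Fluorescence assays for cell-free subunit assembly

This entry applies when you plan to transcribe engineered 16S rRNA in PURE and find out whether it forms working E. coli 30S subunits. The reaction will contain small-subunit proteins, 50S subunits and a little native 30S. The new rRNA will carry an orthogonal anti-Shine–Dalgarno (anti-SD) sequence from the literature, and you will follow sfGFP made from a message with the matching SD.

1. Test the reporter against native subunits first. Results differ between labs, from no detectable leak to about 10% of normal expression, so fluorescence alone does not demonstrate assembly.
2. Run the orthogonal reporter, a normal-SD reporter and a no-30S blank in triplicate, using native subunits at your working concentration. The blank defines background, and the normal reporter provides the scale.
3. If leak is at background, keep the pair once matched subunits give signal, because a broken reporter would also be dark.
4. If it leaks, one option is to replace the standard strong SD and the engineered rRNA's anti-SD with their complements. With reconstituted E. coli 30S and sfGFP in PUREfrex 2.0, this cuts leak roughly fourfold.
5. Give the complemented pair protein bS1, starting at 0.5 µM, because its signal depends strongly on it.
6. Repeat step 2 after switching, since the ranking of pairs against native subunits is unsettled. Begin assembly work with the pair that stays at background with native 30S and lights up with matched 30S.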